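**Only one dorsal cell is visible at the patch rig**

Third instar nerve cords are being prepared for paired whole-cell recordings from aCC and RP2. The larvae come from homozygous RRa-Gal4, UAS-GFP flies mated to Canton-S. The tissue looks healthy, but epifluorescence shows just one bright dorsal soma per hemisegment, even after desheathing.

**Likely cause:** The outcross left one copy of the driver-GFP chromosome, which at this age labels essentially only aCC. Expect RP2 to require two.

**Remedy:** Record from homozygotes, including for controls. When introducing other transgenes, supply the driver chromosome through both parents.

**Check:** Findings differ among laboratories, so compare stock and outcrossed fillets stained for GFP and HRP. Homozygotes should show RP2 posterior to aCC, with green endings on muscles 2, 9 and 10 as well as muscle 1. A dark RP2 may still have weak Gal4 activity.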